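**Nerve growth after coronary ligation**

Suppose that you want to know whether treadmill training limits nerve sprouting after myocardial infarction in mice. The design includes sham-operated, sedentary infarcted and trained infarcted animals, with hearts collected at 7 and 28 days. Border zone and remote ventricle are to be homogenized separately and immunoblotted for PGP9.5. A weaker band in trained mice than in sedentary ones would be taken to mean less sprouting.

Judge sprouting from fibers seen in sections, and treat the blot as a measure of total myocardial UCHL1, the enzyme that PGP9.5 antibodies detect. Even in an uninjured mouse heart, about three quarters of this protein comes from cardiomyocytes. It is elevated at both of the planned time points, and myocytes account for most of the increase. A weaker band after training could therefore appear without any difference in nerves. Remote ventricle is no safe baseline either, because at one week the rise extends there from its peak around the infarct.

At harvest, set aside a transverse slice containing both regions before homogenizing anything. Stain a few sections from every group, shams included, for PGP9.5 together with sarcomeric α-actin. Photograph them and an isotype control at the same exposure. Signal above background inside myocytes shows that the band contains muscle protein, although myocytes are so plentiful that they can contribute even when they look blank. If cell-specific knockout tissue is available, it offers a reasonable estimate of their share. Loading controls and brain lysate give no information on this point.

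For the nerve measurement itself, a sensible starting approach is to add a second, independent marker. Tyrosine hydroxylase labels sympathetic fibers, and vesicular acetylcholine transporter labels cholinergic ones. Select matched border and remote fields, exclude the actin-positive cells from the fiber measurement, and calculate:

Fiber density = stained fiber area outside myocytes ÷ myocardial area.

Do not substitute the mean intensity of the field, which combines the cell types just as homogenization does. Where only lysate survives, you can try a tyrosine hydroxylase blot normalized to total protein, presenting it as sympathetic marker abundance.

For the training experiment, make border zone fiber density the primary outcome, and compare trained with sedentary mice at each time point.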